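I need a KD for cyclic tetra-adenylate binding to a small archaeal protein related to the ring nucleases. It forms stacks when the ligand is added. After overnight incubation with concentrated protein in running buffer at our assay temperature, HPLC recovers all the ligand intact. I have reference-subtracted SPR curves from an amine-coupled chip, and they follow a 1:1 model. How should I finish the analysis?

The standard 1:1 fit can understate affinity when crowded proteins assemble and cleave their ligand, because escaping products mimic dissociation. That calls for thinning the surface until KD plateaus and comparing a non-cleavable analogue. Your HPLC result, however, shows that this protein leaves its ligand intact, so that bias is absent.

Go ahead with a global fit across your concentrations and calculate KD = koff/kon. Make the ordinary checks of residuals, replicates, mass transport and avidity, then report the value. You do not need an analogue.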